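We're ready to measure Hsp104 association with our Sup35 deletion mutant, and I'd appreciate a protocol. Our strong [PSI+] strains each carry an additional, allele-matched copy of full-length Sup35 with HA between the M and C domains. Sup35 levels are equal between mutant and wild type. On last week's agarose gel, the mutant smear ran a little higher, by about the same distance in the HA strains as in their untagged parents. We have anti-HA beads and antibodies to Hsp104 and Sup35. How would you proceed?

Most people would begin with an anti-HA pull-down and blot for Hsp104, and that is the right choice here. It can mislead when the tag is on a separate NM fragment, which may erase the very difference being studied. Your tag is on full-length protein, and your gel shows that it preserves the untagged shift, so use the strains you have.

1. Grow independent cultures of both HA strains to the same density. Include the untagged parents to measure background binding to the beads.

2. Prepare native lysates under identical conditions, equalize total protein, and save some of each input.

3. Capture with anti-HA beads, wash all samples alike, and elute by boiling in SDS. Blot for Sup35 and Hsp104 within the linear range of detection, and subtract the background.

4. Heat two equal portions of each input in SDS, one at 53°C and one at 100°C. Run them on an SDS-polyacrylamide gel. The Sup35 signal entering the gel after 53°C, divided by that after 100°C, is the soluble fraction, s.

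5. Calculate binding as co-captured Hsp104 / [captured Sup35 × (1 − s)], using each sample's own s. The beads also collect soluble Sup35, so this correction keeps a larger soluble pool from looking like weaker binding to aggregates.

6. Report mutant binding relative to wild type, with the variation among cultures.

7. Because the size shift is small, back it up in the untagged parents. Apply 3 mM guanidine hydrochloride for about 12 hours, stopping short of curing, then wash and follow seed numbers. Provided conversion is unchanged, delayed recovery together with larger aggregates and more soluble Sup35 points to impaired fragmentation.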